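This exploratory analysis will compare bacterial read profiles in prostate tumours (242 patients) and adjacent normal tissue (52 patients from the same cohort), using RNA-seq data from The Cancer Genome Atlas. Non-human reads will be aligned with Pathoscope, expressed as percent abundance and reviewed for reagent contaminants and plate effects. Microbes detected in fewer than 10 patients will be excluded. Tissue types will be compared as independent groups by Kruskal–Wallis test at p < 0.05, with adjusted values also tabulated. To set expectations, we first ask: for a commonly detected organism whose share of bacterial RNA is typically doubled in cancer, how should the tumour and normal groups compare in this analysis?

With two groups, the Kruskal–Wallis test ranks all samples together and asks whether one group tends to rank higher. Its sensitivity depends on the size of the shift relative to the spread among samples. A doubling is one log2 unit, and with 242 tumours and 52 normal samples, the standard error of the group difference is about 0.15 times the sample standard deviation. For an illustrative standard deviation of two log2 units, a doubling is a little over three standard errors, giving roughly 90% power. At three log2 units, power is roughly 55 to 60%.

Ignoring the pairing leaves variation between patients in the comparison, which might seem likely to hide the shift. However, it does not bias the difference, and positive correlation within patients makes the test only somewhat conservative. At least 190 tumours have no matched normal sample, and a paired test would discard them. That test would be more precise only if the correlation within patients exceeded roughly 0.4, and the power estimates above already include the full variation between patients. The independent comparison is adequate for this screen.

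We therefore expect the organism to rank higher in tumours, with a median percent abundance about twice that of normal tissue and considerable overlap between individual samples. It should usually reach p < 0.05 unless its abundance is very variable, and it will be reported as a tumour-enriched candidate with its fold difference and adjusted p value.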